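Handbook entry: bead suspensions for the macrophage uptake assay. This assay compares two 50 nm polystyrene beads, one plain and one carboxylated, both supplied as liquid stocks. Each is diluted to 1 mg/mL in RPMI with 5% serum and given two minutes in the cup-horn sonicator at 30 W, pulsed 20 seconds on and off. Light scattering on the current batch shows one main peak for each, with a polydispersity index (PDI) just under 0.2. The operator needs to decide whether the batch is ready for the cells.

1. Check the bead surfaces. Sonication can aggregate aminated polystyrene in serum-containing medium, so those beads call for comparison with an aliquot that has only been vortexed. This assay uses only plain and carboxylated beads, which tolerate these settings.
2. Keep the shared sonication step and accept the batch. One main peak near the bead size and a PDI around 0.2 or lower indicate adequate dispersion.
3. Dose the cells as usual. Both suspensions start out similarly dispersed, so neither needs a different preparation for the comparison to be fair.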